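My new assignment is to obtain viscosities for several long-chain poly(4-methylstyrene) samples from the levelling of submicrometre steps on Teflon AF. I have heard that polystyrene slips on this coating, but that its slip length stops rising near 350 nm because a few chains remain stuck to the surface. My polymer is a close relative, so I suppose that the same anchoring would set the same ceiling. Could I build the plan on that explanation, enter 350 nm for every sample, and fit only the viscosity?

I should measure the slip length against a silicon reference for each sample, and treat 350 nm only as a scheduling guess. The plateau is established for narrowly distributed polystyrene on Teflon AF above about 100 kg/mol. A few chains staying adsorbed under gentle flow is the likely explanation, but it is unproven, and it cannot guarantee the same ceiling for another polymer.

Any error in an assumed slip length b would pass into my viscosities without necessarily spoiling the fit, since one profile cannot reliably distinguish the two. Setting b to zero is no safer. For long polystyrene chains in films this thin, theory predicts viscosities severalfold too low. Nor will I turn to dewetting numbers, which for the longest polystyrene are about a hundred times the levelling ones.

Here is how I will work.

1. I will prepare matching steps on Teflon AF and uncoated silicon, at two base thicknesses, and measure every thickness.
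2. For a first annealing time on the coating, I will try the no-slip time divided by 1 + 3b/h₀, with h₀ equal to the base plus half the step. This assumes a shallow step and a guessed b, so I will also scan later.
3. I will anneal each pair together and record the heights h(x,t) at several times.
4. I will fit silicon with ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] and b = 0. That supplies v, the surface tension divided by viscosity.
5. With v and the thicknesses locked, I will fit b alone on Teflon AF, remembering that the equation assumes b is small compared with h.
6. Before quoting b, I will check that late profiles collapse against x/t^(1/4) and that both base thicknesses agree.

Even a plateau in my values would not prove anchoring. I will take the viscosities from silicon and let the fitted slip lengths show whether this polymer has a ceiling.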